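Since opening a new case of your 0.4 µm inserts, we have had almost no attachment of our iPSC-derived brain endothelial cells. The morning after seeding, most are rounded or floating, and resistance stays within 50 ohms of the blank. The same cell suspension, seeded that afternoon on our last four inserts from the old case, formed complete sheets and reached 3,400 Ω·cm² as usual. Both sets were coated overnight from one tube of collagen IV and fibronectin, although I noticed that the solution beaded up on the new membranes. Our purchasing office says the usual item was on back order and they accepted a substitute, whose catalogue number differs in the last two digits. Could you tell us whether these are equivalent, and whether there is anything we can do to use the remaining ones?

They are not behaving as equivalents, and the likeliest explanation is that the substitute has an untreated or different membrane surface. Beading indicates poor wetting, which would leave the coating patchy, and your comparison with the old inserts effectively clears the cells and coating solution. Confirming this requires both full catalogue numbers. Compare their specifications for tissue culture treatment, membrane material and pore density. If those match, suspect a faulty lot.

If they are untreated polyester or polycarbonate, the best rescue is oxygen or air plasma, starting with 30 to 60 seconds at low power. Handle them aseptically and coat immediately, because the effect fades. Without a plasma cleaner, wet the membranes with sterile 70% ethanol for about a minute, rinse three times with sterile water, and coat without letting them dry. This helps wetting but is less dependable, since it doesn't change the surface chemistry. In either case, coat overnight at 37 °C with your usual mixture, typically 400 µg/mL collagen IV and 100 µg/mL fibronectin. Extra protein alone is unlikely to help.

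Before using cells, check that the coating now covers the membrane evenly. Then seed three inserts per treatment, alongside unmodified inserts and a coated tissue culture well to confirm that the cells attach. Include a cell-free blank for each treatment. Look for a complete sheet the next morning and resistance near your usual 3,400 Ω·cm² on the normal schedule. Even if they pass, keep them for pilot work, since a different membrane can alter permeability and compound binding.

For ongoing experiments, request the original item or a tissue culture treated insert of the same material, pore size and pore density. The original may be available in another pack size. Keep unopened packs sealed, and send both catalogue and lot numbers, a photograph of the beading and your comparison results with a request for exchange or credit. Ask purchasing to mark this item as "no substitutions" too.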